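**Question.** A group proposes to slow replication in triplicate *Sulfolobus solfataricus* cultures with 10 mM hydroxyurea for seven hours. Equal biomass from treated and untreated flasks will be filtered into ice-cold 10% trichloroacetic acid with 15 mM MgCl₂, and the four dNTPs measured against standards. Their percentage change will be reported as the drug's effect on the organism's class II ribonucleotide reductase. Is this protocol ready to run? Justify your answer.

**Model answer.** The proposal equates how much of something is present with how fast it is made. That holds only if removal is unchanged and the samples are otherwise alike. Slower removal raises the amount, and leakage lowers it, with no change in the producing enzyme.

Both complications apply. Slowed replication removes fewer dNTPs, and this exposure can kill much of the culture, so equal biomass will not contain equal numbers of intact cells. The raw amounts are likely to fall, and the group would report inhibition of an enzyme that hydroxyurea is expected to spare.

The protocol needs revision. When replication slows and the reductase keeps working, dNTPs can accumulate, probably for lack of use. In this organism, dATP, dGTP and dTTP roughly double or triple relative to NTPs, although dCTP declines up to twofold. Support is limited and results elsewhere conflict, so the group should confirm each direction.

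They should keep the extraction, add shorter and milder treatments, and measure viability, intact cells, DNA content and all four NTPs. Summed NTPs are an acceptable denominator only if they track intact cell number, since an increase would itself resemble dNTP depletion. Otherwise they should compare amounts per intact cell, and propose restricted supply only if several dNTPs remain markedly low.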